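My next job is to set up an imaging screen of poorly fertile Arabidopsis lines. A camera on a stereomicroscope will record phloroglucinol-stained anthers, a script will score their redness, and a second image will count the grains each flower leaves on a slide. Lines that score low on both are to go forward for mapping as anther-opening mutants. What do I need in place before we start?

Neither image tells me whether an anther opens. The cand1-3 null would meet both criteria, yet it opens normally and sheds little because most of its pollen aborts. It even keeps roughly normal lignin autofluorescence. The dye mainly detects coniferaldehyde residues, so its pallor probably comes from a change in lignin composition. Our lines may behave differently, which means I have to look inside each hit.

I will need toluidine blue sections at anther stages 11, 12 and 13. The septum should be open at 12 and the stomium at 13. A newly opened flower could hold either stage, so I will score opening only at 13. I still want the whole series, since pollen can look plentiful at 11 and dwindle later.

I also need Alexander stain for intact anthers, with wild type and at least three biological replicates in both checks. Green, collapsed grains in open anthers will count as abortion, purple grains in closed anthers as failed opening, and collapsed grains in closed anthers as both.

The script can shortlist lines, but I will label as opening mutants only those still shut at stage 13.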